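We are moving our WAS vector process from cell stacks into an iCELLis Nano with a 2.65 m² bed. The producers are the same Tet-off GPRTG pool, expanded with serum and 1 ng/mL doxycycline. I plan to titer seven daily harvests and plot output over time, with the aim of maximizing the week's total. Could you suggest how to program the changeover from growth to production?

Each point on your curve will be a day's harvest volume multiplied by its infectious titer. Output begins as doxycycline falls, and the way you remove the drug appears to shape the whole week. Emptying and refilling the reactor removes it abruptly and can give strong early harvests followed by a steep decline. Gradual dilution tends to start more slowly and hold up longer.

That is why you should not copy drain-and-refill from your stacks. In a fixed bed, exchanging the volume amounts to a wash, even without buffer.

Leave the growth medium in the vessel and switch the feed to doxycycline-free medium at about 0.16 mL/cm² per day. For 26,500 cm², that is about 4.2 L daily. Titer each harvest and judge the run on the sum of all seven.

Your first three harvests may total about a third less than after an exchange, while the full week may give about a quarter more. Treat those as planning figures, since little run-to-run evidence stands behind them. For seven harvests, program perfusion only, with no drain step.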